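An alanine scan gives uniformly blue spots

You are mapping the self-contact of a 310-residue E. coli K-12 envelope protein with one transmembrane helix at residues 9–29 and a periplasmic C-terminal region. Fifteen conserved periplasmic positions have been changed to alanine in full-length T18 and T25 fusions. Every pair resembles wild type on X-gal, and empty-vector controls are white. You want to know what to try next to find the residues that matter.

**Possible cause:** Anchored fusions can conceal weakened contacts. Reporter saturation in the membrane and bridging by native partners are plausible but unproven explanations. Making more mutants in the same constructs may only give more blue spots.

**Fix:** Repeat the existing scan using residues 30–310 without a signal peptide, which keeps the domain in the cytoplasm. Retain any helices next to the membrane. Place both tags N-terminally and carry each alanine in both fusions. Grow spots overnight at 30°C with 100 µM IPTG and 40 µg/mL X-gal, requiring strong wild-type color and negative empty vectors.

**Interpretation:** Signal loss suggests weaker self-interaction if an immunoblot shows intact fusions. The earlier blue plates do not override it. Validation of this fix is sparse, so confirm representative pale and blue mutants by crosslinking full-length protein in cells, and assay function independently.

**Exceptions:** Switch to full-length crosslinking when the wild-type domain gives nothing, association depends on the transmembrane helix, or the fold needs periplasmic disulfides or cofactors.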